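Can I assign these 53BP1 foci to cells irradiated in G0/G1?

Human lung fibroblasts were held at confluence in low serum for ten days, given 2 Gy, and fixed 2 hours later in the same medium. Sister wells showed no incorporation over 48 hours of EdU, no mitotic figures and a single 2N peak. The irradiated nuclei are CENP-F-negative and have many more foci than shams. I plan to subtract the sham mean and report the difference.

Yes, your analysis is appropriate. Phase at fixation becomes misleading when a culture is cycling, because cells irradiated in G2 or mitosis can divide and pass their damage to daughters that score as G1. In that setting you would need a parallel culture with mitosis blocked from before exposure until fixation.

Your sister wells show that these cells are not dividing. Two days without EdU uptake, together with no mitoses and no 4N peak, leaves no appreciable G2/M population to supply such daughters. You also kept the same medium, so nothing prompted them to resume cycling. Adding nocodazole would tell you nothing further.

Go ahead and count foci with identical thresholds in both groups, preferably blind to treatment. Subtract the sham mean within each independent experiment, and report the average difference with its variation between experiments. Describe it as the response of quiescent G0/G1 fibroblasts, and include the EdU and DNA content data so that readers can see the basis for that assignment.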